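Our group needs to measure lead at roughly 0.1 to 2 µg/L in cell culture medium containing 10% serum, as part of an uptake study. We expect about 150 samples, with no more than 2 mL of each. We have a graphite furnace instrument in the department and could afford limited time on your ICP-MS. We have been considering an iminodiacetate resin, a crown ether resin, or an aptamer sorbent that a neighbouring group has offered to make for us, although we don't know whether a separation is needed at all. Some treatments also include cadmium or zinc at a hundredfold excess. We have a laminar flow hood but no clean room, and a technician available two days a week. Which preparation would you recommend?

I would skip the separation and use dilution with ICP-MS. A tenfold dilution gives 0.01 to 0.2 µg/L, normally measurable with clean blanks, and neither cadmium nor zinc interferes at that excess.

1. Run a pilot with unused complete medium, blanks and spikes at 0.1 and 1 µg/L, including the cadmium and zinc treatments. Serum itself may contribute appreciable lead, so use one lot throughout.
2. In the hood, dilute 0.3 mL to 3 mL with 0.5% ultrapure nitric acid containing 0.01% Triton X-100, using acid-washed polypropylene tubes.
3. Calibrate in diluted medium, add bismuth as internal standard and sum lead 206, 207 and 208.
4. Include a blank and spiked control every ten to fifteen samples, aiming for 90 to 110% recovery and quantification below 0.1 µg/L in the original medium.

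Allow roughly two instrument days and two or three technician days. Include cell-free wells, since lead lost to plastic can look like uptake.

If protein precipitates or recovery is poor, digest 0.5 mL with nitric acid and peroxide. The furnace is useful only near the top of your range. Should ICP-MS time fall through, digestion followed by crown ether resin and a small final volume would be my furnace option. Iminodiacetate also collects zinc and cadmium, and the aptamer would need lengthy validation.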